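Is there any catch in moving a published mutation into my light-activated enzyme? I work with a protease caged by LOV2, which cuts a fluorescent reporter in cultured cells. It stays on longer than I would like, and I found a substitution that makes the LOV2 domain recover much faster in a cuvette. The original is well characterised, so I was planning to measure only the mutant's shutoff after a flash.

People commonly carry over the original's baseline and borrow the published speedup, but neither is safe in a fusion. Mutations that retune recovery often raise dark activity, and some abolish the light response. One untested explanation is that the same residues help hold the Jα helix in its dark position.

Make several mutants, and plan on extra background. Run each next to the original, lit and unlit, at one temperature and with equal expression time, since cleaved reporter can build up beforehand. Measure full conversion as the ceiling. Record dark cleavage by itself, then compute (light − dark)/(ceiling − dark). Only tight, responsive mutants deserve kinetic work.

For those, try 10- and 60-second cycles, lit for 10–50% of the time. Faster shutoff shows as a deficit that closes when the dark gaps shorten. A deficit that remains suggests a weaker protease. Be prepared for a much smaller speedup than the cuvette gave.

This advice comes from limited recombinase work, and reports elsewhere are mixed. Your unlit wells will show whether it holds for a protease.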